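An interaction can seem to vanish when a participant is taken out of its natural setting. I have been reading about plate assays in which a protein binds a sugar mounted on one carrier molecule but ignores the same sugar on another, possibly because it is less accessible. Negatives need checking against naturally presented sugars.

Then there is matriptase, a protease whose uncleavable mutant appears dead when given its partner prostasin in soluble form. With prostasin anchored in the membrane, it signals, probably because the two are held together. The mechanisms may differ, but each negative belongs to the format.

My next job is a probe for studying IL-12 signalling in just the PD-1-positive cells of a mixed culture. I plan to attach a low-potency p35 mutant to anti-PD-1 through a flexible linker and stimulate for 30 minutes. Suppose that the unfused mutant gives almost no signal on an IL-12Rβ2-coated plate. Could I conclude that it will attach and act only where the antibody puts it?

My coated chain is another artificial presentation, with no membrane and no IL-12Rβ1 beside it. The plate could therefore understate binding to cells. A p35 mutant can indeed keep that binding, probably through p40, and gain essentially nothing from PD-1 targeting. I could end up with a probe that sits on bystanders and barely stimulates its targets. Few designs have been compared, so mine needs testing.

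Unlike the sugar and protease workers, I am hoping that the negative survives in the natural setting, because the mutant to choose is one that has lost binding to intact cells. I will titrate tagged, unfused mutant and wild type from 10 pM to 1 µM on cells with both chains, subtracting receptor-negative staining. If binding persists, I will look for a p40 mutant that binds poorly but signals at high doses. Finally, in an equal mixture of dye-labelled PD-1-positive and knockout T cells, the targeted fusion should raise phospho-STAT4 above a control fusion only in the positive cells.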